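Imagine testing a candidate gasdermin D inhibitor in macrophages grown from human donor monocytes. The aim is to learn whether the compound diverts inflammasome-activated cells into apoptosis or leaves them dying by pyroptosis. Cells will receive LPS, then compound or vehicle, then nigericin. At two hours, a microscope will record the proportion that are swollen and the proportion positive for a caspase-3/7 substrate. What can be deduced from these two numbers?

Start with what produces each number. Gasdermin D (GSDMD) pores lead to swelling, so it is tempting to equate swelling with a failed inhibitor. But mouse bone marrow-derived macrophages with no GSDMD at all can swell after nigericin while their apoptotic caspases are active. Swelling alone therefore cannot show that GSDMD is still working. With ATP, those same cells shrink and form apoptotic bodies.

The second number counts cells that have cleaved the substrate. Pyroptotic cells do so too, so it cannot separate the two deaths. Order is more informative, because pyroptosis opens the membrane early and apoptosis opens it late. In wild-type mouse populations, substrate signal and permeability rise together. In knockouts, the substrate leads by around an hour with ATP, but barely with nigericin. A long lead thus supports apoptosis, although a brief one does not rule it out.

It follows that you need a trigger that keeps the shapes distinct, and a time course. The trigger effect is established in primed mouse knockout cells, and even there labs obtain different results. Human cells given an inhibitor need a direct check:

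1. Prime with 100 ng/mL LPS for three hours, adding the substrate and 0.1 µg/mL propidium iodide (PI) two hours before stimulation.
2. Divide both compound-treated and vehicle-treated wells among 5 mM ATP, 20 µM nigericin and LPS alone.
3. Add ATP wells with an NLRP3 inhibitor, since ATP can cause blebbing and shrinkage without that inflammasome.
4. Image immediately and continue for several hours, to catch apoptotic cells before they too swell and rupture.

Now read the compound-treated wells. If neither trigger gives substrate signal, troubleshoot priming and detection. If nigericin gives shrinkage and signal well before PI, retain it. If substrate-positive cells swell with nigericin but shrink with ATP, and NLRP3 inhibition prevents lasting fragmentation, evaluate the compound with ATP and confine the claim to ATP. In all remaining cases, classify death by something other than shape.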